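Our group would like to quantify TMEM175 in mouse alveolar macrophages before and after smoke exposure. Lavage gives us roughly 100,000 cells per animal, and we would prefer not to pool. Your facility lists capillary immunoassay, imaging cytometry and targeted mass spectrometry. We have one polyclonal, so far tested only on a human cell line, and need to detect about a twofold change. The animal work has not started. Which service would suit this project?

Targeted mass spectrometry is the best fit, provided a small pilot shows that we can detect TMEM175 at your cell numbers. It does not depend on your polyclonal, whose specificity in mouse is unknown, and it can comfortably resolve a twofold change once the signal is above the quantification limit. Sensitivity is the main risk, because 100,000 macrophages yield only around 10 µg of protein and TMEM175 is a low-abundance membrane protein.

Before starting exposures, send us lavage cells from three or four spare mice, plus a larger pellet of cultured mouse macrophages for method development. We would use SDS lysis with SP3 or S-Trap digestion, then parallel reaction monitoring of two or three unique mouse peptides with heavy-labelled standards. I would proceed if single-animal samples sit at least threefold above the quantification limit, leaving room for a decrease, with replicate variation below about 20%.

For the study, six to eight mice per group is a reasonable start, adjusted for pilot variability. Lavage is normally terminal, so use parallel air and smoke groups. Smoke brings in neutrophils and monocytes, so take a differential count and sort macrophages from both groups in the same way if composition changes. Wash the cells in protein-free PBS, count them and snap-freeze the pellets in low-binding tubes. Measuring LAMP1 and several housekeeping proteins in the same run will help distinguish a specific change from general lysosomal expansion.

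If the pilot lacks sensitivity, capillary immunoassay is the next choice because it needs only a microgram or so per measurement. The antibody would first have to show a signal that disappears in mouse knockout or knockdown cells, and the lysate should not be boiled, as membrane proteins can aggregate. Imaging cytometry is better for questions about localisation, but it needs the same validation and would suffer from the strong autofluorescence of smoke-exposed macrophages. Should neither assay work, RT-qPCR is feasible per animal, although it reports only transcript.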